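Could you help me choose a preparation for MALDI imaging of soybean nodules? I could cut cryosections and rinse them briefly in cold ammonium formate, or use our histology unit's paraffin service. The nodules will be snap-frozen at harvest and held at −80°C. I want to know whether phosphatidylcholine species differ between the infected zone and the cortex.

Degradation in storage is the usual fear, but prompt freezing and −80°C deal with that. Rinsing unfixed tissue does resemble a known trouble, in which unanchored proteins probably wash out or become inaccessible to an enzyme. Frozen nodule sections can give no N-glycans, though that explanation is untested. Labs disagree, so glycan imagers should check a pilot, defaulting to formalin and paraffin and drying without a water exchange after acidic retrieval to keep PNGase H+ active.

Your rinse may well remove some glycoproteins too, but that cannot change your answer. You are measuring membrane lipids, which stay through a brief aqueous rinse and need no enzymatic release. The ethanol and xylene of paraffin processing would strip them out. Take the cryosections, rinse as planned, dry them, apply matrix and image in positive mode.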